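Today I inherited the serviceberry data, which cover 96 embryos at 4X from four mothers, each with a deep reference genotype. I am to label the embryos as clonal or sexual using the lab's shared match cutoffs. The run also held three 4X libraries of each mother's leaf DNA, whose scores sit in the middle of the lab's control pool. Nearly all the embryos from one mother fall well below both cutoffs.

A family failing almost entirely would mislead me if its mother's genotype had unusually high background error at low coverage. Her own DNA would then score poorly too, and her clones would appear to carry paternal alleles. Here, though, every mother has independent 4X libraries from this run, and they agree with the pool. The shared cutoffs apply, so I will use them as they are.

After the usual SNP filtering, I will confirm that each embryo has at least 50 maternal homozygous and 50 heterozygous sites. Embryos passing both cutoffs go down as probable clones, although a selfed unreduced egg could pass as well. Those low only at heterozygous sites are probably selfed. Those low only at homozygous sites suggest an outcrossed unreduced egg or a genetically similar pollen donor.

The embryos well below both lines are probably outcrossed, and I will report their mother as mostly sexual in this harvest. Borderline calls get the routine comparison with flow cytometry, since each cutoff excludes about 5% of true clones.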